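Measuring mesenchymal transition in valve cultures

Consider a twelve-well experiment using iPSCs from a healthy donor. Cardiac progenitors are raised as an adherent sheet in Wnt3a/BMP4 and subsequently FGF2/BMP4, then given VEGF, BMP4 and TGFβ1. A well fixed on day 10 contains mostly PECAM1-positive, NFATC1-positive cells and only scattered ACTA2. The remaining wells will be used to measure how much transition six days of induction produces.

An estimate from this plate could be much too low. Despite their initial appearance, cells specified with these three factors may slide toward mesenchyme uninduced, sometimes within six days and sometimes only after several passages. Early staining therefore cannot certify a control. Specify such progenitors in E6 with 100 ng/mL VEGF and no other added growth factor, and hold controls at that concentration throughout. This should keep them largely endothelial, but findings vary among laboratories. For every line, confirm that day-16 controls retain both markers without a marked increase in mesenchymal transcripts.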